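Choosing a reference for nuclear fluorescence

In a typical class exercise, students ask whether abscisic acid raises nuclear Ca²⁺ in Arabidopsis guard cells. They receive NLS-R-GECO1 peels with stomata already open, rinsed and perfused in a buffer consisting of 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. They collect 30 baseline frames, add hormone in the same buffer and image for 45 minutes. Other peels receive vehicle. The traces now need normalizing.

Use the baseline as recorded. A nuclear baseline becomes suspect when the bath contains added calcium, because even the 20 µM CaCl₂ in some opening buffers can provoke fluctuations resembling hormone responses. This bath contains only MES, KCl and sucrose, so that trigger is absent and no buffer change is called for. Average the 30 frames to obtain F₀, then convert each fluorescence reading F to (F − F₀)/F₀. Count rises and falls of at least 0.5, provided this clears the noise, and compare peak counts and curve areas with the vehicle group.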